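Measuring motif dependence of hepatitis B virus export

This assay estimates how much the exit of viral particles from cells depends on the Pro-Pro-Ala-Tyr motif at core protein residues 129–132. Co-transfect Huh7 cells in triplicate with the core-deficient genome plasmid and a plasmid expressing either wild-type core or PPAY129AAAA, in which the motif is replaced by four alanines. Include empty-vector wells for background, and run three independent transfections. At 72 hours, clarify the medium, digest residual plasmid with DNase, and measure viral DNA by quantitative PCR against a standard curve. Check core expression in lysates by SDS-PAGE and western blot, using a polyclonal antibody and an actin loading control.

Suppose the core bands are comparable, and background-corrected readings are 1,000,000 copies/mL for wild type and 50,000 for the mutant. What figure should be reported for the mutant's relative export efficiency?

The arithmetic gives 50,000 divided by 1,000,000, or 5%. Calling that export efficiency assumes that both cultures made similar amounts of DNA-containing capsid available for release. If the figure were wrong despite clean controls, the fault would lie between core synthesis and exit. Empty vector establishes background, DNase removes exposed plasmid, and a denaturing western shows that core protein is present. None shows that it assembles.

Assembly is essential to this readout because hepatitis B virus makes its DNA by reverse transcription inside the capsid. A core protein that remains as dimers can give a normal western band while producing no viral DNA to export. A twentyfold reduction in DNA-filled capsids would explain the entire result with export unchanged.

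A defect that large is likely here. Residues 129–132 lie in the region that forms contacts between core dimers, and Tyr132 is crucial to those contacts. Substituting alanine for that tyrosine alone prevents capsid assembly. The mutant includes this change and also loses both prolines, while the core-deficient genome supplies no wild-type protein to help it assemble. The residual signal could be incompletely subtracted plasmid and need not represent exported particles.

No export efficiency should therefore be reported from these data. The supportable statement is that the mutant gives 5% of wild-type extracellular DNase-resistant viral DNA, most likely because assembly fails. Lysates should be examined by native agarose capsid blot, and intracellular encapsidated DNA should be measured, preferably by Southern blot. Export can then be compared as extracellular DNA relative to intracellular encapsidated DNA, with enveloped virions separated from the naked capsids that Huh7 cells also release. If the mutant makes essentially no DNA-filled capsids, as expected, its export efficiency is undefined, and testing the motif requires substitutions shown to preserve assembly and DNA synthesis.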